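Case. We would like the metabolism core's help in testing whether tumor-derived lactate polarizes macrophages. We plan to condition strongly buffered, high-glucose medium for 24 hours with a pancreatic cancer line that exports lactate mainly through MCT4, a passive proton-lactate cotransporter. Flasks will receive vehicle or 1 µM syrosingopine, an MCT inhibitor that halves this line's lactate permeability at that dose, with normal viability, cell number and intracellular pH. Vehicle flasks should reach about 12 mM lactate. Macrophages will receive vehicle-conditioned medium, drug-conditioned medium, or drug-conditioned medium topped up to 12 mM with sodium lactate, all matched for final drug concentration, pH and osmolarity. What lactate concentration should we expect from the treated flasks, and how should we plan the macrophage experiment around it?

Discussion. Halving permeability suggests 6 mM lactate, but that follows only if transport limits output. MCT4 is passive, so its flux depends on both permeability and the gradient. When it is partly blocked, continuing glycolysis raises intracellular lactate until export again matches production. Results on how fully this restores output are mixed, with output staying lower in some cell lines.

Could the cells simply retain the missing lactate? Their volume is typically well under one percent of the medium's, so withholding 6 mM would require an implausible internal concentration. That small pool should also settle early in the 24 hours. Could production fall instead? Cell loss and acidification would do that, but viability, cell number and intracellular pH are normal, with ample glucose and buffer. Accumulated lactate might still slow glycolysis by raising the NADH to NAD ratio, so a modest drop remains possible.

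The best expectation is therefore close to 12 mM, perhaps 10 to 12, and a halving is unlikely. The top-up would then add almost nothing. All three arms would deliver similar lactate, and identical polarization could be misread as evidence that lactate does not matter.

The drug also travels with the medium. Syrosingopine is known to inhibit MCT1 as well as MCT4, and macrophages use these transporters. Matching its concentration makes that interference equal, but risks altering lactate handling in every arm. A higher dose would worsen this and could disturb the tumor cells' other secretions.

The macrophage experiment should therefore set lactate directly, after conditioning and without syrosingopine. Drug-free conditioned medium should be dialyzed against fresh medium and split, with one portion left depleted and the other restored to the original concentration with sodium L-lactate. Both should be compared with undialyzed medium, keeping the planned pH and osmolarity matching and using sodium chloride to balance the added salt. Dialysis removes other small molecules too, so the evidence for lactate will be whether adding it back restores polarization. The core should assay lactate in the finished media, confirming a real difference before any macrophages are committed.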